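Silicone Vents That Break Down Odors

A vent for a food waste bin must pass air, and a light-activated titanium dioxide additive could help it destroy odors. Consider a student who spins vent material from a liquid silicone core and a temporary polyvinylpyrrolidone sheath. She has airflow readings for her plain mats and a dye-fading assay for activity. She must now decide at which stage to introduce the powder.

The powder should go on last. Zinc oxide blended into the sheath can give flawless-looking fibers that merge into a nearly impermeable sheet upon curing and washing, although little oxide remains. For titanium dioxide this is an untested risk, so compare finished vents with plain ones for airflow.

Cure particle-free fibers for 24 hours at 100 °C and strip the sheath with three ethanol rinses. Then borrow the zinc oxide conditions: immerse in 0.1–0.35 mg/mL oxide in isopropanol, irradiate for two hours at 365 nm and 5 mW/cm², rinse and dry.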